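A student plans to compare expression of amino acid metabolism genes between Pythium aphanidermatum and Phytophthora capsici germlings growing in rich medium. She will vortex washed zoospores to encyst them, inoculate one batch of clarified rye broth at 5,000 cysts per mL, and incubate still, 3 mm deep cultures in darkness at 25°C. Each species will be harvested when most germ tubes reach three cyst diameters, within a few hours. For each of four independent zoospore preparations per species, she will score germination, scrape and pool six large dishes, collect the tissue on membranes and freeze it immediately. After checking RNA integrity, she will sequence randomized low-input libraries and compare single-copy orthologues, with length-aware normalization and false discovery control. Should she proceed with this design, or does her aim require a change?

Transcript counts for amino acid metabolism reflect the nutrients surrounding the cells and their developmental stage, as well as species identity. Two organisms with identical regulation could therefore appear different if one had depleted its medium or developed further by harvest.

Depletion deserves attention because Pythium aphanidermatum grows quickly. Here, however, there are only 5,000 cysts per mL, growing for a few hours. At roughly half a picolitre to one picolitre each, they occupy a few millionths of the culture volume, far too little to alter a rich broth appreciably. The same low biomass in a 3 mm layer makes oxygen shortage unlikely without shaking. Using one batch of broth means that both species should experience nearly the same environment throughout.

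Stage differences are addressed by harvesting at a common relative germ tube length and scoring germination, which will reveal any excess of ungerminated cysts. Germlings may still draw on stored reserves, but that is part of the biology she intends to compare. Washing limits nutrient carryover, and both species receive the same encystment treatment. A temperature of 25°C lies further below the optimum for Pythium, yet both grow well there, and separate temperatures would introduce another difference.

Low yield could obscure weakly expressed genes, but six dishes of about 14 cm would hold roughly 280 mL, or over a million cysts, which should be ample for low-input libraries. Scraping recovers adherent germlings, and immediate freezing leaves little time for a handling response. Residual rye RNA should be degraded, mostly pass through the membranes, and map poorly to either genome. Single-copy orthologues and length-aware normalization address the main counting biases between species, although expanded gene families will fall outside the comparison.

She should proceed with the design as planned. The risk that nutrient depletion, oxygen shortage or mismatched stages will create a false species difference appears low, and confidence is fairly high that the results will represent germlings of these isolates growing in this medium.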